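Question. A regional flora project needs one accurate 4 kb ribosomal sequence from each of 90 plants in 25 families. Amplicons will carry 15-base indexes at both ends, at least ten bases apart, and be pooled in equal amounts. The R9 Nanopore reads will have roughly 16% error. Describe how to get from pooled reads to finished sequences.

Model answer. Any sorting of imperfectly labelled items trades yield against purity. Favouring yield seems harmless when a majority vote follows, but voting works best on scattered mistakes, and misfiled items bring patterned ones.

Here the trade is set by the index edit limit. The spacing seems to permit four edits, yet that setting can give about 2% consensus error instead of the 0.2% at two, probably by mixing taxa. The flora would then record false variants.

Match strictly, despite the dual indexes and later polishing. Require both indexes within two edits, then filter by quality and length. Plan for at least 100 surviving reads per plant. For those below 30, try three edits, and resequence if that fails. Screen for mixed taxa, then draft and polish. Finally, compare subsampled consensuses with independent references, and sequence more if accuracy is still rising at the planned depth.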